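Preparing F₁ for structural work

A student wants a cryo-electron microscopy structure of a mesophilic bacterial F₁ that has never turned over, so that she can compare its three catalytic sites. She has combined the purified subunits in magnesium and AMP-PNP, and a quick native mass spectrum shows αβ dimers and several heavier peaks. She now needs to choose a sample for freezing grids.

Comparing three sites requires a complete ring, which dimers and unassigned heavy peaks do not establish. The third αβ pair appears to be the most demanding addition. With AMP-PNP, the largest product can be α₂β₂γε, nearly a third too light, even when ADP and ATPγS support full assembly.

Before freezing anything, compare ATP, ADP, ATPγS, AMP-PNP and a nucleotide-free sample. Incubate α, β and γε at 3:3:1 for an hour at 4 °C with 2 mM nucleotide and 2 mM MgCl₂. Record gentle spectra in ammonium acetate containing both additives. Search each for M(γε) + 3[M(α) + M(β)], allowing for tags and ε loss. Trust an absence only when ATP gives that mass at the same settings, and cross-check by gel filtration.

Freeze a preparation with verified rings, trying ADP first because ATPγS can be slowly hydrolysed. Compare its activity with cell-assembled enzyme before calling the structure functional.

Findings differ between laboratories, so test your own enzyme. Adding AMP-PNP to finished F₁ is a separate case to which this warning does not extend.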